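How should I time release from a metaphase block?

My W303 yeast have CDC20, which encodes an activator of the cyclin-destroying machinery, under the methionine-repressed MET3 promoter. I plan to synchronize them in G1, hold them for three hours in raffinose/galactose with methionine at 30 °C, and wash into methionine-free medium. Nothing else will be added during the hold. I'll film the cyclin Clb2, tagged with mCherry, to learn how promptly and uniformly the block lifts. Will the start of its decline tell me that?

Yes, the ordinary Clb2 analysis answers your question.

The similar-looking case that needs more care is release from nocodazole, which depolymerizes microtubules. When W303 cells are washed after three hours of that drug in raffinose/galactose, more than half of those that fully degrade Clb2 begin with the checkpoint protein Mad2 still in foci. Such foci usually mean unattached chromosomes, so anyone claiming reattachment there has to score Mad2 in the same cells.

Your block works by withholding Cdc20. Microtubules remain intact, and cells build spindles and attach their chromosomes while they wait. What they lack is the activator for APC/C, the enzyme that marks Clb2 for destruction. Removing methionine restores that activator, so lifting the block means restoring APC/C activity, and Clb2 loss is a direct consequence of that activity.

Here is how to get the numbers.

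1. Start filming before the wash so that every cell has a plateau against which to judge its decline. Keep the exposure and frame interval constant.
2. Record when methionine-free medium reaches the cells, and use that as time zero.
3. Outline each mother together with its bud, measure mCherry in every frame and subtract background.
4. Smooth all traces with the same short window, so that noise is reduced without blurring the turn.
5. Mark the start of each sustained decline, ignoring isolated dips.
6. Count cells that stay arrested and cells that degrade only part of their Clb2 separately from those that finish.
7. Report the median onset for promptness and the interquartile range for uniformity, together with the fraction of cells in each class.

The delay you measure includes the time needed to make new Cdc20, which is properly part of release from this block. Go ahead with your existing strain and the single fluorescent channel.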